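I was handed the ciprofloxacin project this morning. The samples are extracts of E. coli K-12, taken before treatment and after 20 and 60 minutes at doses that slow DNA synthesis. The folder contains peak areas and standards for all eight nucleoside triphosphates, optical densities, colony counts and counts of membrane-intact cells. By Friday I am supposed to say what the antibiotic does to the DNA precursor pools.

Ciprofloxacin targets topoisomerases, so dNTP production may continue while consumption drops. I should expect accumulation, possibly of pyrimidines. Reports vary, so I'll check all four.

Dividing by optical density could fake depletion, since emptied dead cells still scatter light. Dividing by NTPs could too, if they rose. I'll therefore calculate summed NTPs per intact cell first. If that value is stable, I'll compare dNTP/ΣNTP between treated and untreated samples. Otherwise, I'll compare dNTPs per intact cell. I'd need several marked decreases before suggesting restricted supply.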